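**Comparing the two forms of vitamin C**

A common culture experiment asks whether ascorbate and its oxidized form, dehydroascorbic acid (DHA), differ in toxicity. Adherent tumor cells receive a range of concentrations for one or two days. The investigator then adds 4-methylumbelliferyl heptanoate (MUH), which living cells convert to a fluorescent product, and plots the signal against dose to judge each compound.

Of the curves this experiment can produce, a flat one for DHA most needs confirmation. Fluorescence depends on both the number of cells and the esterase activity of each, so an unchanged total does not establish an unchanged population. Glioblastoma wells exposed to DHA can fluoresce normally with only about half the protein of controls. Ascorbate's stronger toxicity shows up readily, which lends the assay misleading credibility.

The solution is to measure each well twice. After reading MUH, wash with cold PBS, fix in 10% trichloroacetic acid, rinse and dry. Stain protein with 0.4% sulforhodamine B in 1% acetic acid, rinse away free dye with 1% acetic acid, dry, and dissolve in 10 mM Tris base. Record absorbance at 520 nm minus 620 nm. Present both assays as 100 × (treated − blank) / (untreated − blank), alongside counts from parallel wells.

When protein and counts fall together, DHA is active regardless of fluorescence, though it may be slowing growth without killing. The discrepancy is documented in few cell lines, so check yours against counts.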